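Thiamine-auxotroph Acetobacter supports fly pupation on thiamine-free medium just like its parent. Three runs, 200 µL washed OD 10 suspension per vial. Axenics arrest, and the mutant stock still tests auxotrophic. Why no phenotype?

My best bet is that the inoculum itself supplies the thiamine. You are adding roughly a billion cells per vial, and washing leaves their internal stores intact, so larvae can get the vitamin just by eating them. The possibilities, in order, are:

1. The cells arrive loaded. Pregrow the mutant with just enough thiamine to support growth, starve both strains overnight in thiamine-free medium, and inoculate about 10,000 to 100,000 CFU per vial.
2. A contaminant or revertant takes over in the vials, which testing the stock would miss. Plate larvae and food at pupation on defined medium with and without thiamine, and identify anything that keeps growing without it. Revertants would call for a clean deletion.
3. The mutant salvages precursors from the diet. If it remains auxotrophic but grows through serial transfers on your fly medium, use purer ingredients or delete thiE to block joining of the two precursors.

The quickest test is a tenfold dilution series of both strains, live and heat-killed, from your current dose downward. Rescue by killed cells points to carryover, although failure is less informative because heat can damage thiamine. Work at the lowest dose where the live parent reliably rescues, and score pupation daily.

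Include mutant plus thiamine and axenic plus thiamine controls, and count CFU, since the starved mutant may also colonize poorly.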